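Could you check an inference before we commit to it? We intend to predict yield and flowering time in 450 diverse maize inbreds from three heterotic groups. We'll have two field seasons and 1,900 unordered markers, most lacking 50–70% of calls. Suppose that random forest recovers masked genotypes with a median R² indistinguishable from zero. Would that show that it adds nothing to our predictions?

The step I'd question is the jump from the typical component to the whole. A calculation that draws on thousands of estimates can benefit from them even when hardly any looks convincing alone. The reason is unsettled, but weak signals may reinforce one another, and errors common to related individuals may themselves reveal who resembles whom.

Your median describes one middling marker, whereas the yield model uses resemblance across 1,900. Diverse maize often has weak linkage disequilibrium, which depresses recovery further. Your inference would therefore lean toward undervaluing the forest, and the fallback, mean filling, makes sparsely read inbreds look more ordinary than they are.

A median near zero is compatible with a worthwhile gain in prediction. Indeed, the edge over means is usually widest at missingness like yours, although some panels will show none. To find out for yours, impute training lines and candidates jointly, with trait data excluded. Start from means, fit 100 trees per marker, and work from the most complete marker to the least. Repeat for at most ten passes, keeping the previous matrix if the relative squared change rises. Run the forest and mean-filled versions through identical, repeated cross-validation folds. Choose by predictive correlation, separately for yield and flowering, and confirm the choice within each heterotic group, since group differences can inflate pooled accuracy.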